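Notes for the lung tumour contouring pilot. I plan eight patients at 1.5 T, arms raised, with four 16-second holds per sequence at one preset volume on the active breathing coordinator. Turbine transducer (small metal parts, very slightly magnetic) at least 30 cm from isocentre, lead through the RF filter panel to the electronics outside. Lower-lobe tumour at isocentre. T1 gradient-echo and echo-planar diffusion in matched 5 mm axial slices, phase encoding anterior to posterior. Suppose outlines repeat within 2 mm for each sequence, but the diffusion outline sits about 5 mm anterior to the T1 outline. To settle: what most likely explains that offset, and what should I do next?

Let's start with the pattern: each sequence repeats within 2 mm, yet they disagree by 5 mm along the phase-encoding axis. Variable breath-holds would scatter both outlines, so we need something systematic.

Could it be the transducer? The field disturbance from a small, weakly magnetic part falls with the cube of distance, so at 30 cm it should be far below the tens of hertz needed. Its lead is filtered, and any remaining radiofrequency interference would add noise or streaks without moving a tumour. We can set it aside.

The patient's own air–tissue boundaries are much closer. At 1.5 T, a field offset of one part per million is 64 Hz. With a rough echo-planar phase-encoding bandwidth of 20–30 Hz per pixel and pixels of 2–3 mm, we get around 4–10 mm of displacement, while the gradient-echo image barely moves. Different contrast, such as tumour against collapsed lung, could also shift an outline, but would usually change its shape or size too.

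So the likeliest explanation is off-resonance distortion of the diffusion images, mainly from lung susceptibility. Next we repeat the low-b acquisition at the same held volume with phase encoding reversed, keeping the shim and centre frequency fixed. We expect the tumour to appear about 5 mm posterior to its T1 position. We then correct using that pair or a breath-hold field map and recheck the overlap, keeping T1 as the geometric reference. Only if the offset fails to reverse should we pursue contrast differences.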